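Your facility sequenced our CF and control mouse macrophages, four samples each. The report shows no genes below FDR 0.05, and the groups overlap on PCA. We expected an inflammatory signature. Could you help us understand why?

If the cells were unstimulated, the likeliest explanation is that they really are similar. CF macrophage differences are often clearest after a challenge, and a week in culture can erase inflammation acquired in the animal.

There are four other possibilities worth checking:

- Four samples per group can miss modest effects. Run GSEA on all expressed genes ranked by test statistic, starting with the Hallmark inflammatory and TNF/NF-kB sets, to detect coordinated shifts.
- If your mice are the gut-corrected FABP-hCFTR line, their macrophages express human CFTR, which may mask the phenotype, though functional rescue is unproven. Mouse-only alignment can miss it, so check by RT-qPCR for human CFTR on DNase-treated RNA. If positive, switch to transgene-free CF donors before adding samples.
- Preparation day, sex or cell purity may outweigh genotype. Color the PCA by these and RNA quality, then add any clear factor to the model, provided it isn't confounded with genotype.
- A swapped pair could erase the difference. Check reads at the Cftr mutation, or regenotype if coverage is too low, as is common in macrophages.

The quickest first steps are to check the full strain name and plot Tnf, Il1b, Il6 and Cxcl1 per sample. Low counts throughout suggest resting cells or, if you treated them, failed stimulation. Uniformly high counts suggest a saturating dose or unintended activation.

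If these checks reveal nothing, deeper sequencing is unlikely to help. We would pilot 10 ng/mL LPS for 4 and 24 hours by qPCR or ELISA. Once a difference appears, sequence about six sex-matched mice per genotype, using littermates, with and without LPS, and test the genotype-by-treatment interaction.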